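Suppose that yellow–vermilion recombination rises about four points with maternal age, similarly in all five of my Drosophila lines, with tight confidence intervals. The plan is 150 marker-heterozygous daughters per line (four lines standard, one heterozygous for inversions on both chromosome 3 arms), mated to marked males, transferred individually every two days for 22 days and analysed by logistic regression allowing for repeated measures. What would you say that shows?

My first reading is that older mothers produce more crossovers in this interval, whatever their background. Could the inversion line confuse that? Heterozygous inversions on chromosome 3 tend to boost crossing over on the X, so I'd expect a higher baseline there. But each female carries her inversions throughout life, you're following her over time, and the four standard lines show the same rise without them. So they can't explain the trend, and the obvious reading holds. Yellow–vermilion recombination increases about four points with maternal age, and with intervals that tight, neither these backgrounds nor the inversions alter that increase much.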